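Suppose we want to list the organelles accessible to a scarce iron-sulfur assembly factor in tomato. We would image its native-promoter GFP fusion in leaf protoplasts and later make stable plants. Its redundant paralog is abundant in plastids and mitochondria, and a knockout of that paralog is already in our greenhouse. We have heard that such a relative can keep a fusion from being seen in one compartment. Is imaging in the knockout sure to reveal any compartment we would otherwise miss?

No, although it is well worth doing. Start from what an image records: a compartment scores positive when its fluorescence exceeds background. That fluorescence depends on how much fusion is made and how much accumulates there. A blank compartment therefore means only "below threshold under these conditions."

Genotype is one of those conditions. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP is undetectable in mitochondria while its paralog BOLA4 is present, and visible there without it. Expression level is another, since a strong promoter also reveals mitochondria.

It follows that you should vary each separately. Image the native-promoter fusion in wild type and knockout at matched settings, with thresholds from cells given mitochondrial dye alone. Then image a strong-promoter fusion in wild type. Both interventions alter the cell, so neither establishes the normal distribution.

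Whether tomato responds likewise is something your transfections must tell you. Even for BOLA1, both interventions together label only a few mitochondria in stable seedlings. Run the three conditions transiently, report locations by condition, and hold off on stable plants until you have those images.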